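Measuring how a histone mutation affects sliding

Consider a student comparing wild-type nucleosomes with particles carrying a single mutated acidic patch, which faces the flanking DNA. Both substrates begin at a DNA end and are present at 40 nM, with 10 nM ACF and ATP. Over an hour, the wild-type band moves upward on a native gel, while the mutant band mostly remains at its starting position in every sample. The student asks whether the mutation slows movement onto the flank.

The direct comparison answers this question. Days of sampling become necessary when the intact patch faces the flank, because limiting ACF then produces a lingering centered intermediate that resembles a final product. Here the mutated patch faces the flank, so no passage through the center to the far end is expected. The student should plot the shifted fraction of each lane against time and compare initial slopes across replicates. A shallower mutant slope supports the ordinary reading that the mutation impairs movement onto the flanking DNA.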